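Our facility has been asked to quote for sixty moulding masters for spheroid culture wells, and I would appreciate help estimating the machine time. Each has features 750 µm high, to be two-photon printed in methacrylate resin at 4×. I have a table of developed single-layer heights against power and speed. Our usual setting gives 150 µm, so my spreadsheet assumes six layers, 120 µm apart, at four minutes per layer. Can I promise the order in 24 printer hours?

Heights like yours come from sweeping an elongated focus through one plane and measuring whatever remains after washing. That remnant probably includes lightly cured fringes too weak to bond a stack. Six layers could therefore yield low, misshapen or missing features, and you may need roughly five times as many. Support for that multiplier is narrow, so measure yours before quoting.

Make 750 µm blocks with layer separations from 10 to 120 µm, in 10 µm increments, at several viable exposures from your table. Match the order's hatching, substrate preparation and development. From side images of the washed blocks, identify the greatest separation that reproducibly delivers the right shape and height. Do not budget on rescuing six layers with a stronger or slower beam.

At that separation, find the fastest scan that still gives good blocks, because this is where you can win back hours. Then calculate total time as 60 × (layers per master × time per layer + setup time per master). Inspect one master before and after washing, time its print, and quote from that.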